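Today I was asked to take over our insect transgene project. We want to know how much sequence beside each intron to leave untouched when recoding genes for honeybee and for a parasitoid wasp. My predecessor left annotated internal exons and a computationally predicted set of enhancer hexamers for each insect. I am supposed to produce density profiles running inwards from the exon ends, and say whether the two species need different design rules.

If I run each insect against its own predictions, any difference could come from the animal or from the predictor. Zebrafish is the warning here. Its RESCUE-ESE list is mostly C-rich and A-poor and favours amino acids that its exon ends avoid, even though those ends look mammalian. Normalising to the core cannot repair a profile that slopes the wrong way. So my first job is to vet the lists.

I will start with composition, taking shared and species-specific hexamers separately and setting them beside coding sequence and verified enhancers. Many verified ones have plenty of A and little C.

Then I need evidence that owes nothing to motifs. I will trim exons to complete codons, cut them in half to avoid double counting, and regress amino acid frequency on distance across codons 2 to 34 at either end. Leucine, arginine and serine each get a twofold and a fourfold block, making 23 groups. Those preferred near the boundary will slope downwards.

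For each list, I will tally every group's codons in all frames, subtract the mean from random sets drawn at genomic codon frequencies, and divide by their standard deviation. The rank correlation of these scores with the slopes is the deciding number, and it should be negative.

I also have to correlate bee slopes with wasp slopes. If they match, yet one list has strange composition and a positive sign, I will suspect that list. I would then try both the shared motifs and the better list on both insects, rechecking the sign first. Mammalian motifs are no fallback if the trends differ from those of mammals, as at nematode 5′ exon ends, or barely exist.

Only then will I divide matches by hexamer windows and compare each flank with the core. Synonymous shuffling can be a conservative extra, since it loses whatever signal amino acid choice carries.

Doubtful motifs get their own table, because they might still be real. Passing will not prove function either, as other pressures shape exon ends. I will not recommend separate design rules on a difference that disappears when I swap lists.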